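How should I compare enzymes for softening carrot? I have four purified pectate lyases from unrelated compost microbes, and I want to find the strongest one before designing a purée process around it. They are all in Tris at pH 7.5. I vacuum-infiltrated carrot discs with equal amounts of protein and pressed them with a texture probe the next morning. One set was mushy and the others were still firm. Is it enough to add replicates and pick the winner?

Best answer: Not yet. Your ranking partly reflects which enzyme likes pH 7.5, and replicates will repeat that bias. A strong macerator can look inert far from its optimum.

First assay each on polygalacturonate with calcium, from about pH 3.8 to 10, and find where absorbance at 235 nm climbs fastest. Dialyze each into phosphate-free buffer at that pH. Then infiltrate fresh discs at equal protein and calcium. Give companion discs only the corresponding dialysis buffer, since acid or alkali can affect tissue too. Rank by softening beyond those controls, stating each pH.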